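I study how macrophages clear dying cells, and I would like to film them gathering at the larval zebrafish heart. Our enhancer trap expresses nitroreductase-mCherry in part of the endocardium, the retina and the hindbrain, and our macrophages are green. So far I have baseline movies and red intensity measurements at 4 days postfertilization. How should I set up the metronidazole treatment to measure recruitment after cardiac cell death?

Try delivering it through the caudal vein. Immersion would create dying cells in the eye and hindbrain too, and those sites could also attract macrophages. Venous blood goes to the heart before the drug has mixed throughout the larva, which may give you selectivity that your enhancer lacks.

Do not abandon the idea because the body-wide average falls far below a bath concentration. That average does not describe what passes the endocardium. Likewise, entry into the brain only causes ablation if enough drug gets there.

First, inject a dose series during days 3 to 5, alongside vehicle-injected siblings, since the puncture itself attracts macrophages. Next, measure red signal above background on day 6. Divide the treated mean by the vehicle mean and subtract from one, separately for heart, retina and hindbrain. Select the smallest dose giving clear cardiac loss, and check that the confidence intervals at the other sites exclude losses you could not accept. Then film recruitment at that dose.

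This approach rests on a single glial line, so your pilot must establish whether it transfers to endocardium.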